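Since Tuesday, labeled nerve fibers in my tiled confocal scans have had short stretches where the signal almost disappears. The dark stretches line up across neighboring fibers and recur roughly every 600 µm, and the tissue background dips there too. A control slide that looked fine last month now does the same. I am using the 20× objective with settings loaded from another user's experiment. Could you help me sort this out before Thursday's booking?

Your dark stretches are most likely tile seams. A 20× field is often about 600 µm wide, and the dimmed background and affected control both point to shading at the field edges. Check by overlaying the tile boundaries, or by centering a dark stretch in a single image, where it should look normal.

Then work through these causes with your control slide:

1. The borrowed settings may use a lower zoom, exposing the dim edges, or different stitching options. Reload settings from last month's good file. If the bands vanish, you are ready. Otherwise, try zoom 1.2 to 1.5 with 10 to 15% overlap and blending, and disable any inherited shading reference.
2. Something may be obstructing the light path. Check that the objective is clean and seated and that no DIC slider is partly inserted.
3. The pinhole or laser may be misaligned. Image a uniform fluorescent slide in each channel. If shading is lopsided or improves markedly with the pinhole opened, send the images to facility staff before Thursday.

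Ask for fifteen minutes beforehand to run a 3 × 3 test. If shading persists, collect a uniform reference for each channel at your final settings and apply flat-field correction before stitching. BaSiC in Fiji may also rescue this week's scans, provided you kept the individual tiles.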